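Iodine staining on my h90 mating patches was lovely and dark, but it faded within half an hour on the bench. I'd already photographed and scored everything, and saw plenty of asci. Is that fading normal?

Yes, that's completely normal. Iodine binds reversibly to a starch-like material in the spore walls and evaporates once the plate is away from the vapour, so the colour often fades within minutes to an hour. Dark patches with plenty of asci mean that mating and sporulation worked, and your photographs and scores stand.

If you want another look, invert the plate over iodine crystals in the fume hood for a few minutes and the colour should return. When comparing strains, use the same exposure and photograph straight away. Iodine kills vegetative cells, so take anything you want to keep from an unstained duplicate.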